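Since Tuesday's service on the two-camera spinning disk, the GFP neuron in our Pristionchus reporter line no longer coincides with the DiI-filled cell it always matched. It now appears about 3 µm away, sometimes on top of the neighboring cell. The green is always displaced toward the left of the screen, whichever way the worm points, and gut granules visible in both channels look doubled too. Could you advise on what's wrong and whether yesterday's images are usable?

Your two cameras are almost certainly out of register, probably because a camera or the splitting dichroic moved during the service. The offset follows the screen rather than the worm and also doubles the gut granules, so there is no reason to doubt your line or the cell's identity.

To measure it, take a z-stack of 0.2 to 0.5 µm multicolor beads with yesterday's objective, dichroic, binning and camera regions. Do this before anyone adjusts anything, because that stack is the calibration for rescuing your images. A uniform offset needs only a translation, whereas one that varies between center and corners indicates rotation or scaling and needs an affine correction. Check for a focus difference too.

Then ask the engineer to check the dichroic seating, realign the cameras and confirm that any saved software registration wasn't reset. A 3 µm error should be put right as part of the service. Meanwhile, you can acquire both colors sequentially on one camera if your filters allow it.

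Yesterday's images are very likely usable. Morphology and measurements within each channel should be fine, but overlap judgments and regions copied between channels need correction first. Calculate the transform from the beads, for example with Fiji's descriptor-based registration, and apply it to copies of everything taken since Tuesday. If the alignment has already been changed, use the gut granules as landmarks. Don't align on the neuron itself, since that assumes the match you want to show.

The correction has worked if granules merge across the field to within about a pixel or two, and GFP should then return to its usual DiI cell. Reimage any animal that remains ambiguous, and mention the registration in your methods. If you compare brightness across the service date, check a reference sample too, as laser power may have changed.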